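A lead acetate strip blackens when one biovar of the cattle bacterium Campylobacter fetus releases hydrogen sulfide. Slow producers leave it white at the standard three days, and get assigned to the wrong biovar, although most darken it by five.

Similarly, E. coli mutants resistant to most antibiotics form colonies near a spot of drug within two days. Under sulfonamides they can need a week, so an early inspection finds no resistance. Both tests mistake an unfinished response for an absent one.

Consider a behavioural case.

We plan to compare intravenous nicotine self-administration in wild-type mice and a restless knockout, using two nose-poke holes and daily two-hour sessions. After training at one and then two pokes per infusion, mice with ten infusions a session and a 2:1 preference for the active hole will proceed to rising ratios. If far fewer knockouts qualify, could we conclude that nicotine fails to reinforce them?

Here too a single early verdict is final, which penalises whichever group develops the scored response later. Hole preference corresponds to the blackened strip, and the end of training to day three. Knockout acquisition could therefore be underestimated, and the conclusion would be unsafe.

Some rats take substantial nicotine without favouring the active lever, then discriminate as ratios rise, probably because cheap infusions reward indiscriminate pressing. In mice this is a suspicion, and testing it means raising the ratio as well as waiting.

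Replace the ten-infusion rule with the upper 95% confidence limit of mean infusions in concurrent saline controls of each genotype. Advance mice that exceed it but lack a preference. Count them as late acquirers if they reach 2:1 over a prespecified window, and report acquisition with and without them. If delay explains the gap, it should narrow.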